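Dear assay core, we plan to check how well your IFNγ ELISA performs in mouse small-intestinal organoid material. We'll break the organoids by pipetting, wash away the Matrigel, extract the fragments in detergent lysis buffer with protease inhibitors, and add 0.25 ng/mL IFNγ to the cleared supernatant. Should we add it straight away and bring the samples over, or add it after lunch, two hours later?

Thanks for the details. Adding a stimulus soon after tissue disruption can be a concern, because cells respond to handling and no longer behave as they did at rest. Even tissue dissociated on ice makes stress transcripts that can be mistaken for native expression.

In organoid growth assays, your dose reduces establishment if it meets fresh fragments, making it look inhibitory. Those assays need at least 90 minutes of cytokine-free recovery, and about four days of exposure at most to limit stem cell depletion.

All of that depends on living cells encountering the cytokine. Yours goes into cleared lysate, where nothing can recover or fail to grow. Add the IFNγ straight away and bring the samples over, and we'll run them as usual.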